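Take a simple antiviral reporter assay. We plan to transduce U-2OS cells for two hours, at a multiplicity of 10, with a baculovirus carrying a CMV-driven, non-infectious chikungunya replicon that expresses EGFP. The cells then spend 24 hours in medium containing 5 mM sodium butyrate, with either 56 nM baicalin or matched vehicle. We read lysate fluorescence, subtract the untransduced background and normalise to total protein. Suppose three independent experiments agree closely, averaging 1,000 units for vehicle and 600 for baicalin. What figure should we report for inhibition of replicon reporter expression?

The calculation compares 600 with 1,000 units, and its meaning depends on whether fluorescence per unit protein fairly tracks reporter expression. That normalisation suits healthy adherent cells containing a soluble fluorescent protein, and it assumes that the treatment neither harms the cells selectively nor interferes with the light.

Toxicity is the first possibility, since sick cells can make less EGFP. Butyrate at 5 mM does slow growth and alter transcription, but it is present in both arms, as is the baculovirus. Baicalin would have to cause enough additional damage to lower expression per unit protein by 40%. Its cytotoxicity in cultured cells generally requires tens to hundreds of micromolar, roughly a thousand times the 56 nM used here. Protein normalisation also largely corrects for simple cell loss. Toxicity is therefore an unlikely explanation.

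Optical interference is the second possibility, because flavonoids can absorb light and disturb protein assays. Baicalin absorbs mainly in the ultraviolet, well away from EGFP's excitation and emission, and at 56 nM its absorbance and its contribution to a protein assay would be negligible even before the medium was removed.

Finally, a replicon launched from DNA depends on CMV-driven transcription as well as on viral RNA amplification. Baicalin is added after transduction, so altered uptake is unlikely, but the assay alone does not identify which later step is affected. That limits claims about mechanism without changing the measured fall in expression.

The figure to report is 100 × (1 − 600/1,000), or 40% inhibition of replicon reporter expression at 56 nM baicalin after 24 hours, relative to vehicle. Expression is 60% of control, and the averages need no further correction because background subtraction and protein normalisation have already been applied.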